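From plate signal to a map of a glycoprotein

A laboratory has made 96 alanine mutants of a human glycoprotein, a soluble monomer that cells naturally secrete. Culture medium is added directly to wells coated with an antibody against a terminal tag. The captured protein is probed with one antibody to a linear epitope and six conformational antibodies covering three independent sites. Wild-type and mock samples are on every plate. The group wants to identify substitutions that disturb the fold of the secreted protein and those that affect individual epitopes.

Start with what reaches the well. When a membrane protein is dissolved in detergent and enriched on a lectin, its epitopes may be exposed differently, or only some molecules may be recovered. Retained binding then needs confirmation on cells before it supports tolerance. This protein, however, is naturally soluble and is captured by its tag straight from the medium. It has no membrane-associated form for the plate to misrepresent, so the ordinary ELISA analysis applies.

1. Model the signal as S = B + kNf, where B is background, k is the detection response, N is the amount captured and f is binding per molecule. This holds only in the linear range, so first titrate medium and antibodies using wild type.
2. Mock medium gives B. Subtracting it and dividing by the corrected wild-type signal cancels k, giving percent binding = 100 × (mutant − mock)/(wild type − mock).
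3. That ratio still contains N, so scarcity can resemble poor binding. Use the linear epitope to estimate abundance, and set aside mutants below about 40% of wild type. Report them as poorly recovered, with folding undetermined.
4. A local change should lower f at one site, whereas widespread disruption should lower it at all sites. Therefore flag possible global misfolding when all six conformational antibodies fall below 50%. Replicate values near the cutoff, and read them alongside abundance.
5. By the same reasoning, an unflagged mutant identifies a candidate epitope residue when the test antibody falls below 25% while noncompeting controls remain above 75%.
6. A residue that props up a site can lower f just as a contact does, so examine candidates on any available structure.

The group can go ahead with these plates and report adequately expressed mutants that retain panel binding as folded by this criterion in their secreted form.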